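The enzyme Sirt4 should release one nicotinamide from its cofactor for each acyl group it strips from a peptide. However, a hydroxymethylglutaryl peptide also provokes cofactor breakdown while remaining unchanged. Counting nicotinamide then gives more product than exists.

Chemists grafting polymer onto dissolved cellulose meet a similar difficulty. Separate crosslinked particles can form, become trapped when water precipitates the cellulose, and survive washing. The infrared signal includes them, exaggerating the grafting.

In both cases, a sum is reported as though it were one of its terms.

**Exercise**

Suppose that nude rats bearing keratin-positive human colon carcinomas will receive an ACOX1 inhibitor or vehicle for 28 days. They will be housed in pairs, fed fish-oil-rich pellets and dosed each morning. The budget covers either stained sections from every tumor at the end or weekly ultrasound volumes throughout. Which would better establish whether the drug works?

**Solution**

An ultrasound volume is another sum, and whatever lies inside the outline adds to it. Living cancer is the wanted term, like converted peptide or grafted polymer. Fluid, dead tissue and supporting stroma resemble the wasted cofactor or trapped particles. If they replace killed cells, volume overstates the surviving cancer and a response is missed. A single correction factor won't serve, because treatment may change the proportions.

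In mouse xenografts on a fish-oil-rich diet, inhibiting ACOX1 can reduce cancer cells with no detectable fall in size, apparently through replacement by fluid, necrosis and perhaps stroma. The evidence is thin, and in rats this is only a suspicion, which sections can test.

Choose the sections. Bisect, drain and weigh each tumor, then scan complete cross-sections at three or more levels. Divide the area of non-necrotic, pan-keratin-positive cells by total tissue area, including necrosis and stroma but excluding tears and cavities. Multiply by drained weight and compare this burden between arms, reporting size and weight as secondary results.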